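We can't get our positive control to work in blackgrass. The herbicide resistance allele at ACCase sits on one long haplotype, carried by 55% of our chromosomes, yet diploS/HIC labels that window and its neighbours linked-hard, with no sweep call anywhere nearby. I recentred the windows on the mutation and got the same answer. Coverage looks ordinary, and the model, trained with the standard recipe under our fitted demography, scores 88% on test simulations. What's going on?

Most likely your control is an incomplete sweep, and the standard recipe trains on completed ones. At 55%, the remaining haplotypes preserve diversity, so the centre can resemble a hard sweep's flank. Recentring can't fix that, and the 88% only covers the scenarios you simulated.

1. Not every model behaves this way, so check by giving yours a few hundred centred, simulated sweeps sampled at about 55%. Mostly linked-hard calls would reproduce the problem.
2. If so, retrain with partial sweeps at frequencies of 0.20 to 0.99, using strong, recent selection. Add partial hard, partial soft and a linked class for each, as partialS/HIC does for phased data. Check ACCase again, and confirm on held-out simulations that the original classes stay accurate. Expect some confusion with neighbouring windows.
3. Alternatively, scan with iHS or nSL if phased, or G12 if not. These suit incomplete sweeps, but may not pinpoint the site.

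Until then, treat other runs of linked calls without a central sweep as candidates too.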